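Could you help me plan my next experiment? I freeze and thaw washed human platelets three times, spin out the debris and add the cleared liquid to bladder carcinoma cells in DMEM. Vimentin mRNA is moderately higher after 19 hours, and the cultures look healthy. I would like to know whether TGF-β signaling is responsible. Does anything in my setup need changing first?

You can keep your setup. I would question the DMEM if you were adding living platelets, since its calcium probably lets them activate before meeting the tumor cells and can reduce the gene response. That is when a carefully titrated addition of EGTA is worthwhile. Your freezing and thawing has already broken the platelets open, leaving none to activate at the wrong moment. Chelation would only risk disturbing cell junctions and adhesion.

Go straight to the inhibitor experiment:

1. Pretreat confluent cells for 30 minutes with 5 µM SB431542 or matched vehicle.
2. Within each group, add buffer, your usual amount of lysate or 20 ng/mL TGF-β.
3. Extract RNA at your usual 19 hours, and express normalized vimentin relative to the corresponding buffer wells.
4. Repeat with lysates from different donors.

First make sure that the inhibitor blocks the response to recombinant TGF-β. If it also removes the lysate response, that supports signaling through TGF-β or closely related receptors. Any remaining induction suggests that other platelet components contribute.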